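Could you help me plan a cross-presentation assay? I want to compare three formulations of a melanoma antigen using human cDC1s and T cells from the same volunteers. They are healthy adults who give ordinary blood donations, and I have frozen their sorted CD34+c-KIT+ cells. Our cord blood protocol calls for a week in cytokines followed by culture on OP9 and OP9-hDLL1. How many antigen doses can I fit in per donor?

Secure the cell supply before choosing doses. Non-mobilized progenitors may stall in cytokines alone and grow poorly on OP9-only stroma. Instead, seed 1,000 straight onto 2,250 irradiated human bone marrow mesenchymal stromal cells plus 750 irradiated OP9-hDLL1 per round-bottom well. Culture for 14–21 days with FLT3L, SCF, TPO, GM-CSF, IL-7 and M-CSF. Expect around 100-fold total expansion, roughly ten times the live yield on OP9/OP9-hDLL1, with proportionally more cDC1-like cells. Results are mixed across laboratories, so pilot both feeder mixtures and size your assay from the cDC1-like cells you can actually sort.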